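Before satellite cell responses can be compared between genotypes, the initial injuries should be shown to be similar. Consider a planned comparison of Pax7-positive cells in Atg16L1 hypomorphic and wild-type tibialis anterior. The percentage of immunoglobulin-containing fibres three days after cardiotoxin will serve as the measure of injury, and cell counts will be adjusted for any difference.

This adjustment risks crediting mutants with deaths that never occurred. Only the hypomorphs show widespread immunoglobulin and internal dystrophin outside the lesion, as judged by eye. Survival is likely, because by day 6 the immunoglobulin has gone and dystrophin rims those regions' fibres again.

Count positive fibres apart if they are normally sized and shaped, peripherally nucleated and clear of infiltrate. In a day-6 cohort, check their region for regeneration above the level in uninjured mutants. Unless it has been replaced, base the adjustment solely on damaged fibres within the infiltrated lesion.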